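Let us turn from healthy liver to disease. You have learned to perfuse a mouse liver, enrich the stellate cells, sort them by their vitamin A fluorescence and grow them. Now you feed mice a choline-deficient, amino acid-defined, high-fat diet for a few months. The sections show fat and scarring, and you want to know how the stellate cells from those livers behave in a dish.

You can do everything cleanly and find bacteria in every dish. Why? They probably traveled from gut to liver while the mouse was alive. So put antibiotics in each buffer, starting at digestion: per milliliter, use 200 units of penicillin, 200 micrograms of streptomycin and 70 micrograms of gentamicin. Cover your medium and controls too. The evidence is slim, so watch diet, chow and buffer-only wells daily.

And don't equate fibrosis with vanishing droplets. Expect fragile cells stuffed with droplets that glow green. They look stellate, but stain to rule out macrophages.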